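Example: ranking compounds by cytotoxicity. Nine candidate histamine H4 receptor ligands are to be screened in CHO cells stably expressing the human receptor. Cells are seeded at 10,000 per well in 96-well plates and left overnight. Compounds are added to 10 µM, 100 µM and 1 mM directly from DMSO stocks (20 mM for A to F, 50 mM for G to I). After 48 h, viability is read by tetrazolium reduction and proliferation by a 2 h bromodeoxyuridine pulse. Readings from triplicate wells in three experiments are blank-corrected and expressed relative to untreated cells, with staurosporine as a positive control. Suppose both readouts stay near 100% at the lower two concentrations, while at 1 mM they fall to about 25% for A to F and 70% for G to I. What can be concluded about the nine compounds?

The results divide exactly according to stock concentration, so the first thing to work out is how much solvent reached the cells. Making 1 mM from a 20 mM stock is a 1 in 20 dilution, which gives 5% DMSO for A to F. From a 50 mM stock it is 1 in 50, which gives 2% for G to I. The untreated reference wells contain none.

Is that enough to matter? CHO cells generally tolerate about 0.5% DMSO, but over 48 h, 2% commonly slows their growth, and 5% causes severe growth arrest and cell death. Solvent alone could therefore plausibly give readings of roughly 70% and 25%. Agreement between the assays does not help, because DMSO lowers both tetrazolium reduction and DNA synthesis. Replication repeats the same bias, and staurosporine shows only that the assays can detect toxicity.

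The lower doses remain informative. At 100 µM, DMSO is only 0.5% or 0.2%, and the readings near 100% show that compound and solvent together have no detectable effect.

To interpret the top dose, it would need to be repeated alongside 5% and 2% DMSO controls, although a control that has already lost most of its signal makes a poor baseline. A better design uses more concentrated stocks, or water-soluble salts, to hold DMSO at 0.5% or less and equal in every well. Reaching 1 mM at 0.5% requires a 200 mM stock. If solubility prevents that, the top dose should be lowered.

None of the nine compounds detectably reduces viability or proliferation at up to 100 µM over 48 h. Their toxicity at 1 mM is unknown, and A to F cannot be ranked as more toxic than G to I, because the difference most likely reflects the DMSO.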